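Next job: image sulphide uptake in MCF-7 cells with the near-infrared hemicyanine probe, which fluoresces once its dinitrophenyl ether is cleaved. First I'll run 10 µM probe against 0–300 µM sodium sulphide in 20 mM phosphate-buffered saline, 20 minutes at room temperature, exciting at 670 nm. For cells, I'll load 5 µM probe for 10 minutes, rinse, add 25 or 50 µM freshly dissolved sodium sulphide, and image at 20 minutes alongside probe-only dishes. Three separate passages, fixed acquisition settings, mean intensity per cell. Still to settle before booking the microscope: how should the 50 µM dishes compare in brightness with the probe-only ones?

The dinitrophenyl ether keeps the hemicyanine dim by masking its phenolic oxygen. At pH 7.4 most dissolved sulphide is HS⁻, a small, strong nucleophile that attacks the dinitrophenyl ring and releases the fluorescent dye. Cleavage is irreversible, so brightness records cumulative exposure. The cationic, lipophilic probe should enter cells during loading and largely stay through the rinse, while the neutral H₂S fraction crosses membranes readily.

The competitor to consider is glutathione, which is present at millimolar levels in cells and can also cleave these ethers. To erase the difference between dishes, it would have to use up most of the probe within the roughly 30 minutes of loading and incubation. That is unlikely, because glutathione is bulky, only a few per cent of it is in the reactive thiolate form, and this type of ether responds to it much more sluggishly than to sulphide. Probe-only dishes have the same glutathione and the same timing, so its contribution is part of a shared baseline. It may reduce the fold change, but should leave plenty of probe for the added sulphide to cleave.

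The 50 µM dishes should therefore be clearly brighter than the probe-only dishes, with 25 µM in between. Expect a dim but measurable signal with probe alone and stronger cytoplasmic fluorescence after sulphide. The buffer titration will show the probe's response range at 20 minutes, but the fold increase in cells has to come from the images, and 50 µM need not give twice the signal of 25 µM.

Go ahead and book the microscope. Set the exposure on a 50 µM dish so that no pixels saturate, then hold it for all dishes. Stagger additions so each is imaged at 20 minutes, and compare background-subtracted mean intensity per cell, treating the three passages as the replicates.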